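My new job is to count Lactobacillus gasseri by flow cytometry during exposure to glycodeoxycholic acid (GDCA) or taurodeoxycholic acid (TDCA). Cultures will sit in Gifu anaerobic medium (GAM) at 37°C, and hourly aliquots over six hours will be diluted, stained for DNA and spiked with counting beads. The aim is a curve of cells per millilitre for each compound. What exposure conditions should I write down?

Drift in the cytometer's flow rate shouldn't matter, since the beads provide a volume reference.

They enter only after I've taken the aliquot, however. Any counting method inherits the faults of the sampling before it, and a culture that is slowly losing its fluidity can't be trusted to give up a typical portion. Changing the detector doesn't escape that. If my GDCA cultures stiffen, I could record precise counts that suggest cell loss or growth that never happened, or be unable to draw the last samples at all.

In lactobacillus OD600 assays, GAM with 0.1% GDCA can gradually go solid, whereas 0.05% can be sampled for six hours. TDCA works at 0.1%, although it too is built on deoxycholate. Nobody has established why, and there is just one account, so I need to check with my strain.

I'll write down 0.05% GDCA and 0.1% TDCA provisionally. Before booking the instrument, I'll incubate both for six hours, with and without cells, and test their flow hourly by tilting and pipetting. Any thickening means dropping that concentration and trying again.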